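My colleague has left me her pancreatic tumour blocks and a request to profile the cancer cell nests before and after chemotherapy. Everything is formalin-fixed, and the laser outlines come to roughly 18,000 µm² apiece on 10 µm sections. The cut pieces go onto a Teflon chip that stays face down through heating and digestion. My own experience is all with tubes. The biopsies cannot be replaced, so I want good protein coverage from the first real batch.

My tube recipe contains dodecyl maltoside, but what would it do here? In a tube it protects protein from the walls. A suspended droplet touches only a little Teflon, so that benefit probably disappears, while the detergent weakens the surface tension holding the liquid up. The likely outcome is fewer identifications with every increase in dose. Adding it after heating is no escape, because it can hurt then too.

So each nest gets 13 µL of 25 mM triethylammonium bicarbonate and nothing else. I will invert the chip over a chilled plate, give it 40 minutes on an open 90 °C block, and cool it for five. Then I will add 2.5 µL of trypsin/Lys-C at 10 ng/µL and let the droplets hang for an hour at 37 °C before acidifying and loading C18 tips.

Reports are inconsistent, and pancreas could behave differently. I will first run five matched expendable regions with 0.02% detergent and five without, alongside blanks. Separate searches will let me judge counts, reproducibility and missed cleavages.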